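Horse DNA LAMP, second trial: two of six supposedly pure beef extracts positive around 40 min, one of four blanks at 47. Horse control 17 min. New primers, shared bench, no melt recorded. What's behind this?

My best bet is nonspecific amplification from the new primers. Scattered signals at 40 to 47 minutes against a 17 minute control fit that well, and beef DNA can bring the background forward. Next is low level contamination with horse DNA or product from your first trial, quite plausible on a shared bench. Real traces of horse in the beef come third, as they wouldn't explain the blank.

If you still have the tubes, melt them unopened alongside the horse control. A different peak points to primer artefacts, while a matching one suggests horse sequence got in. Otherwise, repeat with a melt, running eight blanks and the suspect extracts in triplicate. Use fresh reagents and clean pipettes on another bench, and add the control last.

For artefacts, try 1 to 2°C hotter and set up on ice or use a warm start enzyme. If they persist, trim both F1c and B1c from the 5′ ends of FIP and BIP, since shorter stems often give less background. The optimum varies, so screen four stem lengths from 12 to 17 nt at 65°C against horse, beef and blanks, and change target site if none is clean. For contamination, discard working aliquots, clean with 10% bleach and never open finished tubes. If only those two extracts keep giving the horse peak, extract them afresh and confirm by qPCR.

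Include 0.1% and 1% horse in beef next time. If both reliably appear by about 25 minutes and the late signals prove to be artefacts, a 30 minute cutoff may be all you need.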